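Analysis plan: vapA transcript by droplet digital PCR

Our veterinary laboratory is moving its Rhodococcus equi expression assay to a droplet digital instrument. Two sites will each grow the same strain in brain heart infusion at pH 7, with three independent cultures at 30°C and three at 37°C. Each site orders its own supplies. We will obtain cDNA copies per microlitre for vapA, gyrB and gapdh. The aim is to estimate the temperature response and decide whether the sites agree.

These counts arise from RNA made while cells grow in a vessel, so they include any response to that vessel. Some plastics raise vapA at 30°C by tens of times, depending on the lot. Absolute counting cannot correct this, and a difference in supplies could pass for a difference between sites.

Both sites will therefore use glass for all starters and primary cultures. For each culture, we will divide vapA copies by the geometric mean of gyrB and gapdh copies. The response will be the ratio of the 37°C and 30°C geometric means, compared between sites on a log scale.

We expect a contrast on the order of a hundredfold. A contrast of only a few fold will prompt a review of vessel records before any assay changes.

Plastic-grown samples will be admitted only after several tubes from their recorded lot match glass at 30°C within replicate variation, at equal fill and shaking. Because the transcript evidence is limited to one strain in overnight tubes, our own replicates will set the acceptance limits.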